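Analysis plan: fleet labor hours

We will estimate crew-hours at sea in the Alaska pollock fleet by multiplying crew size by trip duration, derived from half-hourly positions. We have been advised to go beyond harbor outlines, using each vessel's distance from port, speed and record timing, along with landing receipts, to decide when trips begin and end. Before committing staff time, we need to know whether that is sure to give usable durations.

Yes, at fleet level its durations generally agree with observer records. It does not guarantee every trip, and it has never been compared with outlines alone. Without it, unrecorded calls can merge trips and turn dock time into crew-hours at sea, since around one trip in eight can lack an in-port record at one end. We will infer calls with port-specific distance, speed and gap thresholds, fill missing end ports from receipts, and add dock travel. After reviewing trips under 12 hours and gaps over four, we will calculate the totals.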